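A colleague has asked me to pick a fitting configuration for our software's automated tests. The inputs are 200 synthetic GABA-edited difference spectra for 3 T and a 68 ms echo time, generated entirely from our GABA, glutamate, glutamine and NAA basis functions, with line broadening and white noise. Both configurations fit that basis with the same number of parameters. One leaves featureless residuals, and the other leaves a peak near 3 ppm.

These spectra arise by summing known basis functions, broadening them and adding noise, so every signal has a matching component. A living brain also contributes co-edited macromolecules and often a feature at 3.2 ppm. That is when a smooth residual can mislead, since GABA may spread to cover what the basis omits. Nothing was omitted here, which means the leftover peak is simply misfit. I will select the configuration with the lower residual sum of squares and confirm, as usual, that it recovers the input amplitudes.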